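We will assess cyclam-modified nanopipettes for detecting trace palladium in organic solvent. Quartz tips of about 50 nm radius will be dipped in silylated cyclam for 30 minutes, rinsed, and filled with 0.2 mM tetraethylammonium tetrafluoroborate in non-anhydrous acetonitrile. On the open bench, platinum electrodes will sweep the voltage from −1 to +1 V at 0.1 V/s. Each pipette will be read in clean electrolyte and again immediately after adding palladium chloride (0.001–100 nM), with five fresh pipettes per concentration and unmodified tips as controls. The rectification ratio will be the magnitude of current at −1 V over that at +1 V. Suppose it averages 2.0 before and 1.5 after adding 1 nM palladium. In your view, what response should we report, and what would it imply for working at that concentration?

Rectification in acetonitrile is sensitive to water, so open-bench uptake could shift the second reading. However, each sweep takes 20 seconds, the readings are consecutive, and the solvent already contains water. Uptake over that interval is very unlikely to move the ratio by a quarter, and general drift would also appear in the unmodified tips and at the lowest palladium concentrations.

Report a 25% decrease in rectification ratio, (2.0 − 1.5)/2.0, with the spread of the five paired changes and the control response alongside. This is consistent with palladium binding to cyclam and altering the wall charge. It implies a usable response at 1 nM, about 0.1 µg/L, in this electrolyte.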